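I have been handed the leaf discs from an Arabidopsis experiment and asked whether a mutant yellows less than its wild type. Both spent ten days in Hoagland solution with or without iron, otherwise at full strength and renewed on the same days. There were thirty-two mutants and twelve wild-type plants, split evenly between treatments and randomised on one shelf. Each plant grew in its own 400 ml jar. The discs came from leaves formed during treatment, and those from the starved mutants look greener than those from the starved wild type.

The more numerous genotype is also the greener one, which makes me think about solution sharing. When more plants draw on one container, each gets less manganese and zinc. Those metals enter through the induced iron-uptake system and appear to worsen chlorosis, so a crowded genotype can look tolerant merely because it is crowded.

That requires a difference in supply per plant, and here every plant had 400 ml to itself. Concentration × volume ÷ plant number is identical for the two genotypes. Having more mutants just meant having more jars. I can do the ordinary comparison.

1. I will note the total disc area for each plant, then extract its discs in a measured volume of pure acetone. The tubes will stay capped and dark until the tissue has lost its colour.
2. I will blank the spectrophotometer with acetone and read each clear extract at 661.6 and 644.8 nm.
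3. I will convert the absorbances to total chlorophyll in µg/ml with 7.05 × A661.6 + 18.09 × A644.8. Multiplying by extract volume and dividing by disc area puts that on a leaf-area basis.
4. I will plot all four groups, counting each jar as one replicate. The iron-fed plants will tell me whether the mutant is simply darker to begin with.
5. I will fit genotype, iron treatment and their interaction, and inspect the residuals. The interaction addresses whether the mutant loses less chlorophyll. Unequal group sizes mean that the wild-type means will be less precise, which the confidence interval will reflect.
6. I will report each genotype's loss and the difference between them, with its interval.

If the mutant's loss is clearly smaller, I will write that it develops less chlorosis under these conditions. Nothing in this layout calls for a density correction or for regrowing the plants, so I can start extracting today.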